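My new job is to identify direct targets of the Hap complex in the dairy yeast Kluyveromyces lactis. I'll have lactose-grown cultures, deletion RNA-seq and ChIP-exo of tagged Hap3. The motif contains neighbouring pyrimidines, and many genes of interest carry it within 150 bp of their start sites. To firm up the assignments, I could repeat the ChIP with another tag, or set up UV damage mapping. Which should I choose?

A new tag is easier, but it leaves the means of detection almost unchanged. If something is invisible by those means, looking again increases my confidence without correcting my mistake. Eye imaging has this problem: collagen shifts the polarization of the scanning light, and intact tissue appears as a hole in several viewing planes.

My equivalent of those optics is crosslinking followed by antibody capture. In baker's yeast, ChIP-exo loses about a third of Hap sites, often close to the start site, perhaps through crowding by initiation proteins. I can only suspect this in K. lactis, but it would put direct targets on my indirect list with two experiments apparently backing them.

I'll take the UV route. Any good existing ChIP data are worth searching for extra peaks, but dependent genes with proximal motifs will remain candidates even if twice negative. I need deep, replicated dimer maps from irradiated cells and naked DNA, plus the deletion strain, where true footprints should disappear. Then I'll count how many footprinted sites my ChIP recovers, and check whether its misses lie nearer the start sites.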